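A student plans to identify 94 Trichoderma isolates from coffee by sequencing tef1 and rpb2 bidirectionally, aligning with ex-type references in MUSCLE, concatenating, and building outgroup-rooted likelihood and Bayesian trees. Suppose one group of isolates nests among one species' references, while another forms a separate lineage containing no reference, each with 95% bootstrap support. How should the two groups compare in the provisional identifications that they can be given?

Let's draw the two groups on the tree. One sits among the references of a named species, including its ex-type strain, which anchors the name. The other sits on its own branch with no such anchor. Both have 95% bootstrap support, but that tells us how consistently the alignment recovers each grouping. The names have to come from the references.

Now we should ask whether concatenation could be hiding a disagreement. The variable tef1 introns could outweigh rpb2 and give a well-supported group that rpb2 alone contradicts. To change our identifications, though, we would need a supported conflict, with the same isolates falling into different species in the two gene trees. Weaker resolution in one gene would not be enough. Such conflict occurs among close relatives, as in the Harzianum complex, but these are the standard informative markers for Trichoderma, and nothing here suggests that they disagree. We can check by drawing each gene tree from the alignments already in hand, and the possibility alone is no reason to withhold a provisional name.

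Next we look at the branch with no reference. It could be an undescribed species, or a described one whose sequences were left out. Given how many Trichoderma species have been named, an omission is realistic enough to limit any claim of novelty, so we would compare both genes against current type-derived sequences. Either way, the present tree gives that group no species name.

So we can identify the two groups to different levels despite their equal support. The nested isolates can be provisionally assigned to the species whose references surround them. The separate lineage should be recorded as Trichoderma sp., with its clade or nearest relative noted, using “aff.” if appropriate. It is a candidate new species, pending complete reference coverage, agreement between genes and morphological work.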